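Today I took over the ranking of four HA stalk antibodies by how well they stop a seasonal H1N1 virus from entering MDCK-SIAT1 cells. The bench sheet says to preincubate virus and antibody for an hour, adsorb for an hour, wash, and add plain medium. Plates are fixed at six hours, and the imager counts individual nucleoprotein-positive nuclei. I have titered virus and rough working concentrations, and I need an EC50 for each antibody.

Washing away a stalk antibody makes me pause. It causes trouble when the readout is a multicellular focus, because a focus needs spread as well as entry, and antibody left in the overlay can keep an infection too small to count. Removing it in that kind of assay can make a good antibody seem weak.

Here, though, I fix at six hours and count individual nuclei. That is a single cycle, so spread contributes essentially nothing to the signal. A cell that the virus has entered will score whether or not its progeny could go anywhere. Entry is also what I was asked about. The antibody needs to be on the virus as it goes in, so I will follow the sheet as written.

1. I will prepare eight threefold dilutions of each antibody around its expected EC50, in triplicate, with virus-only and uninfected wells on every plate.
2. I will choose a virus dose in the range where positive nuclei rise in proportion to input, mix it with the dilutions, and preincubate for one hour at 37°C. The concentration I record will be the one in that mixture.
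3. I will adsorb the mixtures to the cells for one hour, wash all wells alike, and add plain medium.
4. At six hours, I will fix, stain for nucleoprotein and counterstain the nuclei. One intensity threshold, set from the controls, will apply throughout.
5. I will work out the positive fraction in each well, subtract the uninfected background, and calculate inhibition as 100 × (1 − treated fraction / virus-only fraction).
6. I will fit inhibition against log concentration, check that each curve spans 50%, and rank the EC50s with their confidence intervals.

My report will call these single-cycle entry EC50s and give the antibody timing, so that nobody compares them directly with values from overnight focus counts.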